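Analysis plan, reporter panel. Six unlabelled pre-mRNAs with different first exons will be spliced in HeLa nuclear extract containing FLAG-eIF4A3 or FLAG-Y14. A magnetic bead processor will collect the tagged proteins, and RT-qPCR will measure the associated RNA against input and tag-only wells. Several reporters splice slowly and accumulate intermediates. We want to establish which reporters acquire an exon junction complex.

Each reaction will be divided, uncrosslinked, between mild buffer and the same buffer containing 1% Empigen BB throughout binding and washing. Deposition will be scored from background-subtracted recovery in the Empigen wells. Mild capture alone could overcount, because eIF4A3 also associates loosely with splicing complexes that have deposited nothing. Empigen removes that association, while eIF4A3 locked around RNA by MAGOH–Y14 stays put. We therefore expect true positives with both baits, although Y14 holds RNA indirectly. Since lossless recovery is not established, a standard spliced reporter will measure yield in both buffers.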